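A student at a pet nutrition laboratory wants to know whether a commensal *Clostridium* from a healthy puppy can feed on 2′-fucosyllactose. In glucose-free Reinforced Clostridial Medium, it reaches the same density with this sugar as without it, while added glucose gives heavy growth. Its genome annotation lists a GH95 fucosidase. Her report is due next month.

**Most people would repeat the curves and report a negative. Why is that insufficient?**

The broth itself can mask use, even when glucose works.

**What should she check before changing broth?**

She should check for both a signal peptide on GH95 and a fucosyllactose transporter. Finding either makes masking plausible, whereas GH95 alone says little.

**Which experiment follows?**

She should run yeast-Casitone medium beside the original, each with no-sugar controls, and measure residual sugar. Disappearance with extra growth or fermentation establishes use. Evidence for masking is limited, so her isolate may remain negative.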